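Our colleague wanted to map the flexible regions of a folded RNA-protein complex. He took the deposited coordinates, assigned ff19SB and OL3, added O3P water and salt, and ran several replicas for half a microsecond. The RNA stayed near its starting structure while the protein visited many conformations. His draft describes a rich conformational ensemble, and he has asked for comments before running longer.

That ensemble may be a protein coming apart, which this polarizable water can cause with ff19SB/OL3 on this timescale. Before claiming improved sampling, he should examine protein-only RMSD and view the long loops, termini and metal sites, which fail first. Production should move to fixed-charge water, with matched runs of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. Even OPC can pass at 500 ns and later disrupt the interface or an intricate RNA fold. Evidence is limited, so he should compare interface and RNA tertiary contacts from beginning to end.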